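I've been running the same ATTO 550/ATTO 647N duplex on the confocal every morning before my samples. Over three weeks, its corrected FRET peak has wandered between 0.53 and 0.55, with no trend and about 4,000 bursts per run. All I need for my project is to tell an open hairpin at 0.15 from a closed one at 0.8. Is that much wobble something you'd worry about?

No, that's a well-behaved setup. A wobble of ±0.01 is normal from day to day, and your hairpin states are separated by 0.65, more than thirty times the full spread. With 4,000 bursts, the variation probably reflects small changes in alignment, background or temperature more than counting noise, but it won't affect which state you assign.

Keep your current correction factors and carry on:

1. Separate open from closed with a fixed threshold in the valley, around 0.45 to 0.5, or fit two peaks. Use the same burst selection throughout so that the fractions are comparable.
2. Keep running the morning duplex, with these three weeks as your baseline. Log its stoichiometry and brightness too, since they often reveal alignment or laser problems before FRET does.
3. Investigate only if the peak trends steadily or falls outside roughly 0.51 to 0.57. Try a fresh aliquot first, then check background and alignment.

Your existing record is worth saving as a reproducibility figure for your methods section.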